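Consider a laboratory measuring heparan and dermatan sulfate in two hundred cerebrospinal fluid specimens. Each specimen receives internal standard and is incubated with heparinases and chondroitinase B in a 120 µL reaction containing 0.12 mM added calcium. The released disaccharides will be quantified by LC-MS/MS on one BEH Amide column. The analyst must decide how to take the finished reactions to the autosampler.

Each finished reaction should receive 6.3 µL of 50 mM EDTA, giving an excess at 2.5 mM, before being heated. Although heat suffices to inactivate the enzymes, EDTA serves the column, which reportedly soon loses separation without it, even when calcium is dilute. Isomers then overlap and can read too high. Because this effect has not been quantified, the analyst should follow resolution in a pooled control.

The heated digest is then passed through 30 kDa regenerated cellulose. Polyethersulfone and polypropylene plates are poor substitutes because they can contaminate it with PEG-like polymers.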